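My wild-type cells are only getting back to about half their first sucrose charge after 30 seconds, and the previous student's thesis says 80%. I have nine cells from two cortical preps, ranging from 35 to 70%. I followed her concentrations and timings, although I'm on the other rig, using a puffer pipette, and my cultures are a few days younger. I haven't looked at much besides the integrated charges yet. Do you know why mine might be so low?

My best bet is the puffer. Matching her concentration and timing doesn't guarantee the same sucrose exposure or washout, and both affect apparent recovery. Start by overlaying each cell's first and second responses, alongside hers if available, and check these in order:

1. Sucrose may be clearing slowly or leaking from the tip, releasing vesicles as they refill. Look for a long tail or elevated mini frequency between puffs. Speed up the perfusion to about 2 mL/min, direct it across the cell, and withdraw the puffer between applications.

2. Delivery may be weak or unequal. A good response peaks and falls to a low plateau while sucrose is still on. If yours are late or rounded, try a wider tip at a fixed distance, covering the whole dendritic field.

3. The analysis may differ. Including the plateau or tail changes the ratio, as does a small baseline error integrated over seconds. Baseline each response separately, use her window and correction, and run a few of her files through your analysis if you can.

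4. The first puff may be disturbing the recording. Sucrose itself can raise series resistance, shrinking the second response, especially with large currents. Measure it with a 5 mV step just before each puff, and see whether your lowest recoveries go with bigger rises and currents. If so, use compensation, ask whether she did, and set a limit on voltage error (current times uncompensated resistance). If leak increases, reduce the pressure.

5. Refilling may really be slower. It is temperature sensitive, so measure your bath and check whether hers was heated. Younger synapses could also contribute, and two preps can't separate age from ordinary culture variation.

Before patching again, put dye in the puffer and watch two puffs 30 seconds apart. They should cover the same area and clear within a couple of seconds. Then record a few cells at her culture age with 30 and 60 second intervals, resting two minutes between pairs. Substantially better recovery at 60 seconds suggests slow refilling or washout, whereas staying near half suggests rundown or a weaker second puff, provided series resistance is similar before both puffs.

If it's still unclear, record sister coverslips on both rigs on the same day.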